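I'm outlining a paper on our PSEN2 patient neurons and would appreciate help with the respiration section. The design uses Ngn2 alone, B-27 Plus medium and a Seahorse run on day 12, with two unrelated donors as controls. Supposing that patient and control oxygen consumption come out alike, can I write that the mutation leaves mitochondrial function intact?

That sentence would mistake a result in one medium at one age for a property of the mutation. Presenilin-mutant neurons keep their spare capacity under your conditions, presumably because the supplement's antioxidants relieve their stress. With fewer antioxidants in the recipe below, a deficit is clear by day 20, or by day 12 if miR-9/9* and miR-124 accompany Ngn2. Laboratories disagree on this finding, so your line needs its own test.

When doxycycline ends on day 5, divide patient and control cultures between B-27 Plus and this mixture: Neurobasal Plus, 2% B-27 minus antioxidants, 1% each of CultureOne and GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Renew it every three days. At days 12 and 20, take cell counts and the ratio of maximal to basal respiration, both corrected for non-mitochondrial consumption.

Lead with the new medium if it reproducibly uncovers a deficit and controls thrive. With unrelated controls, attribute any difference to the patient line. For now, draft the methods and hold the conclusion until day 20 is in.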